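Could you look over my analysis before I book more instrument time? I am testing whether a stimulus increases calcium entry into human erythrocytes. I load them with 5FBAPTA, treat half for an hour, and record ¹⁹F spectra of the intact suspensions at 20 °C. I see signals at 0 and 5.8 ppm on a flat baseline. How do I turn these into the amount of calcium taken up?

Most people would integrate those two signals, but that omits roughly a third of the chelated calcium. The missing portion apparently sits in a protein–chelator–calcium complex, whose resonance is too broad to see at 20 °C.

Wash your cells in calcium-free saline, freeze and thaw them, and record at 37 °C. Fit the areas at 0 (F), 5.8 (B) and about 7.3 ppm (P). Uptake is the rise in (B + P)/(F + B + P) multiplied by total chelator. The evidence is limited, so measure P yourself and confirm that admitting calcium with an ionophore enlarges it.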